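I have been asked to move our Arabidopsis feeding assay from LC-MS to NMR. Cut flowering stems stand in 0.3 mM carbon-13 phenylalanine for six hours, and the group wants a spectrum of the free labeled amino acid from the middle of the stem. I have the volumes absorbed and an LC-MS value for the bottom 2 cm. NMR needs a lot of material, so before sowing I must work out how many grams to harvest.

I should plan on roughly 20–30 times less free label per gram than our basal value. The lignifying base meets the feed first and apparently captures phenylalanine, although native pools are uniform. My minimum harvest is therefore the nanomoles NMR requires divided by one-thirtieth of the basal concentration, plus an allowance for extraction losses.

Subtracting normal consumption from uptake could leave me a hundredfold short, partly because feeding seems to speed consumption. Since the ratio rests on limited evidence, I'll check consecutive 2 cm pieces by LC-MS before committing to NMR.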